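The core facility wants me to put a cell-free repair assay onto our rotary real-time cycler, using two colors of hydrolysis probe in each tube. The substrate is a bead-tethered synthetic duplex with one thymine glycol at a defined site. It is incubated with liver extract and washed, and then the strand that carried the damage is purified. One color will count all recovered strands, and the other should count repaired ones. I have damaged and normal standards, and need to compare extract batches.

Probes and a rotor change how I see the product, but discrimination still depends on whether the damaged strand gets copied. Simply flanking the site would let Taq slip through fairly often, and every full copy is then a clean template. An inactive extract would seem to have done some repair.

So the repair channel gets a primer lying over the thymine glycol, with an A against it and exactly one more nucleotide at the 3′ end. I can hope for a lag of five or six cycles, equivalent to a background of a few percent at most. I must also read the master mix label. Taq's 5′ nuclease is needed for the probes, but an added 3′ proofreading activity could collapse the lag to around one cycle.

Evidence for the best endpoint is narrow. Using my standards, I'll try everything from one base before the lesion to two beyond, keep the best separation with efficient normal amplification, and confirm it with both colors running.

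The total channel gets a separate lesion-free amplicon. Normalizing to that and to the normal standard gives f = 2^(−ΔΔCt), assuming doubling. Each batch scores (f − b)/(1 − b), with b taken from untreated damaged standard.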